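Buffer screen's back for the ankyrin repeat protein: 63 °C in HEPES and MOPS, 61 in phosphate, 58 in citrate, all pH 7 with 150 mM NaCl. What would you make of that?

I'd read that as a reasonably stable protein with a mild buffer preference, and go with HEPES or MOPS. Replicate melts usually agree within about 0.5 °C, so the 5 degree drop in citrate is probably real, while the 2 degrees in phosphate is of little practical consequence. All four values are far above normal working temperatures.

The two lower values come from the multivalent anions, which add considerably more ionic strength at the same concentration. At 50 mM and pH 7, citrate contributes nearly 300 mM and phosphate about 100 mM, against 10 to 20 mM for HEPES or MOPS. That matches your ranking, so my first guess is screening of favourable charge interactions. Another contributor could be pH drift, because HEPES and MOPS fall by roughly half a unit by 60 °C while phosphate and citrate barely move. Stray metal would also fit. Ankyrin repeats don't normally need one, but surface histidines and carboxylates can pick up zinc that may raise Tm, and citrate would compete for it more strongly than phosphate.

If you just need a working buffer, use 20 mM HEPES, 150 mM NaCl, pH 7, with 0.5 mM TCEP if there are free cysteines. Phosphate remains a good choice for NMR or far-UV CD, although its pH can drop on freezing. I see no reason to use citrate.

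If you want to optimise further, run one more plate in triplicate, with HEPES at 50, 150, 300 and 500 mM NaCl, plus a pH series from 6 to 8 using MES and HEPES. A Tm that falls with salt supports the ionic strength explanation, while one that rises at lower pH points to drift. Include HEPES with 1 mM EDTA at matched pH, where a drop suggests metal. Confirm that by treating protein and buffer with Chelex and melting beside untreated material, and report the treated Tm as your baseline. If all three tests are flat, the effect is probably specific to the anion.

Before committing a whole prep, hold an aliquot at your working concentration for a few days, freeze and thaw another, and check both by gel filtration or DLS. At this Tm, staying monodisperse matters more than gaining another degree.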